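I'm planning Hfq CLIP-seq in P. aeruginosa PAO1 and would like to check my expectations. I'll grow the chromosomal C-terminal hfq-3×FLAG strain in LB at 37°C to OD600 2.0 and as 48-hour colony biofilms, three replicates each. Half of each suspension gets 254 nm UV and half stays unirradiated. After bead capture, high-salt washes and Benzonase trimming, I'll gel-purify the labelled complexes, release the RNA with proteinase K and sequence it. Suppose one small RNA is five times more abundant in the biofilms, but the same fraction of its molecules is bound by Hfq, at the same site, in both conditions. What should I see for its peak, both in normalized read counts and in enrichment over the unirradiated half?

You should see roughly five times the normalized read count in the biofilm cross-linked libraries, with about the same enrichment over the unirradiated half in both conditions. The peak should stay in the same position.

Taking the counts first, the reads reflect how many molecules were cross-linked to Hfq and recovered. Five times as much RNA with the same fraction bound gives five times as many complexes. Because the site is the same, cross-linking chemistry, Benzonase trimming and ligation biases should be similar too, and largely cancel when you compare conditions.

The unirradiated half contains whatever RNA gets through without a cross-link, whether by nonspecific carryover or residual association with Hfq. Both should rise roughly in proportion to that RNA's abundance. So, with invented numbers, you might have 1,000 cross-linked reads against 100 control reads in planktonic cells, and 5,000 against 500 in biofilms. That is tenfold enrichment each time, despite a fivefold taller peak.

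I do wonder how closely normalization will preserve the factor of five, since sequencing measures shares of a library. If this RNA took up a large share of all reads, or the rest of the Hfq-bound pool changed greatly, the ratio would shift. For one ordinary small RNA, with size factors estimated across many peaks, roughly fivefold is the sensible expectation. Your stringent washes may also leave few control reads, which would make the enrichment estimate noisy, so judge it across the three replicates. The biofilm peak might get a better significance score simply because it has more reads.

For interpretation, then, the taller peak means that more of this RNA is on Hfq in biofilms, while each molecule is no more likely to be bound. If you divided its CLIP signal by its abundance in matched total RNA-seq, the biofilm-to-planktonic ratio should come out near one.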